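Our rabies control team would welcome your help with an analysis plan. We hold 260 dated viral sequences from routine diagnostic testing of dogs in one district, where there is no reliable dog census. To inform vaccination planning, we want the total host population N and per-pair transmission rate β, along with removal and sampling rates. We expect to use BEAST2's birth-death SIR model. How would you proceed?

I would divide the parameters between two methods, because a converged BEAST2 run can be badly wrong about the pair you most need. In idealized simulated epidemics, v2.1.3 with default priors exaggerates N by a factor of about five and typically reduces β by a factor of about ten, while handling removal and sampling comparatively well.

Begin with a check. That bias is known from simulated trees of roughly 100 to 1,000 tips, and results vary from lab to lab. Generate several dated alignments that mimic your surveillance, with N and β fixed at known values. Fit them with your own BEAST2 version and priors, and see how far the answers fall from those values. Then fit the real alignment.

Next, estimate N and β by approximate Bayesian computation with a tree-shape kernel. This favors parameter values whose simulated trees look like yours, and in simulations it comes much nearer the truth for both. Prepare a rooted, time-scaled maximum-likelihood tree from the dog samples, and give the model parameters bounded uniform priors.

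At every Markov chain step, generate ten trees and drop tips at random until each has 260. Ladderize the simulated and observed trees, and divide the branch lengths of each by that tree's mean. Compute the normalized subset-tree kernel between each simulated tree and yours, with decay set to 0.35 and branch-length tolerance to 2, and use the mean score to judge the proposal. Continue for about 10,000 steps while easing the separate acceptance tolerance down from 0.02 to 0.01. Allow far more time per step than BEAST2 needs.

Neither method's accuracy is established on real data, so tell the vaccination planners that these are model estimates. Send them the tree-shape N and β with full intervals, together with the removal and sampling rates from BEAST2.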